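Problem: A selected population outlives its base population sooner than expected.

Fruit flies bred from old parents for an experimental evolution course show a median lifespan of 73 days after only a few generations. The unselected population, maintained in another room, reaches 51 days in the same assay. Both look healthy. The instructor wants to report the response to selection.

The usual calculation credits the whole gap to selection, overlooking infections that differ between populations. Symptomless Nora virus is widespread, and an infected reference may create a 30–60% advantage, although that range is uncertain. A 51-day median does not establish health.

Remedy: Assay aged flies from both populations by RT-qPCR. Treat embryos from both with 3% bleach for three minutes and rinse twice. Rear them on fresh food, away from untested flies' feces. Because infection returns, test their descendants and each aged cohort. Report only the difference that remains between clean populations.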